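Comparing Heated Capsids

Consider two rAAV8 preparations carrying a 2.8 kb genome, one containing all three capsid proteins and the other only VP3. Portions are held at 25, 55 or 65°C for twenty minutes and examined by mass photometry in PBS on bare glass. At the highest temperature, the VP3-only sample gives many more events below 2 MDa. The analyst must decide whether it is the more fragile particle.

This difference can arise from adhesion alone. Capsids that land and detach are accompanied by spurious low-mass events, which are absent from buffer blanks. Heating past about 60°C makes ordinary capsids stick, probably through exposed VP1/VP2 N-termini, and suppresses these events. VP3-only particles continue to detach. An unheated sample is therefore no baseline either.

Plot positive and negative masses for all six conditions. Divide the count in the negative capsid window by the combined count in that window and its positive mirror. If the spreads within 2 MDa on either side of zero vary with this fraction, suspect an artifact. Because the mechanism is inferred, assign fragments only when sedimentation velocity at 230 and 260 nm supports them.

A distinct peak near 0.9 MDa may be released genome, in which case nuclease will remove it. Digestion also reveals capsids whose ejected DNA remained attached. A growing empty fraction does not by itself establish ejection, since full particles may aggregate or disintegrate first. Use verified empty-free material, or count both populations against an internal standard.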